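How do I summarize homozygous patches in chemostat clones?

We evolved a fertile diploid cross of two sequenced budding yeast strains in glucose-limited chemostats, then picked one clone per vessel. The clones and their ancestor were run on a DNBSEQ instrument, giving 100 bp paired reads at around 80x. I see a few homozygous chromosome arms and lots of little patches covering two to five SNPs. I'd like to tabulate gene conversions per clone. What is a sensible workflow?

Hold off on calling those little patches conversions. A diploid caller can miss one allele at several neighboring sites at once, because the same reads and alignment mistakes cover them all. High coverage, uniquely mapped reads and indel realignment do not eliminate this. When you scan a whole genome for rare changes, a low error rate can add substantially to the total.

Begin with sites that are heterozygous in your ancestor and can be genotyped in every clone. Collect unbroken stretches matching a single parent, and use coverage to flag deletions and missing chromosomes. Then, before merging anything, set aside every stretch with fewer than ten SNPs. Those remain candidates, with no mechanism attached and no place in your totals.

Ten has a slim empirical basis and may not suit your instrument or software, so calibrate it:

1. Dissect tetrads from several evolved clones and sequence all four haploids from one tetrad per clone.
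2. Look up each candidate, including the small ones. Four spores with the same allele support it. Two of each allele contradict it, as does the occasional 3:1.
3. Bin candidates by number of SNPs and work out the contradicted fraction of those tested.
4. Take the lowest bin for which it and all higher bins are clean. If they hold n independent tracts, the error rate could still be about 3/n at 95% confidence.
5. Filter all comparably sequenced clones this way, including any that now sporulate poorly.

In your table, give totals under a few alternative cutoffs. You will sacrifice real events: with SNPs every 400 bp, ten cover about 9 × 400 bp, or 3.6 kb. Don't turn that into a length filter, though, because SNP-rich regions can support much shorter tracts. If a small patch interests you, verify it in spores or by Sanger sequencing and report it separately.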